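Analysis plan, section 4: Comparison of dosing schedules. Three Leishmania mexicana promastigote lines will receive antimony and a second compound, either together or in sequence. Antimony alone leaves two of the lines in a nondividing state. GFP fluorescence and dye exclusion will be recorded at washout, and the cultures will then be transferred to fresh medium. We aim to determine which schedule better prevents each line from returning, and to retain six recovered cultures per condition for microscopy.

The primary endpoint will be the fraction of independent cultures that regrow by day 28, estimated separately for each line, dose and schedule with an exact binomial interval. Staining will be secondary and reported as absolute counts. Quiescent cells can retain fluorescence and intact membranes after losing the capacity to divide, while barely detectable survivors can restore a culture. Washout viability could therefore misrank both lines and schedules.

Cultures will be examined weekly and scored positive when motile, multiplying cells survive passage. Antimony-only controls must regrow for failure to be attributed to the added compound. Negatives will be recorded as "no regrowth by day 28" and followed to day 56.

A pilot will supply each recovery probability p. We will start the smallest n satisfying P[Binomial(n, p) ≥ 6] ≥ 0.95, which is 40 cultures at p = 0.25 and eight at p = 0.9. Because pilot estimates will be imprecise, we will repeat the calculation at their lower confidence limits. Conclusions will apply only to these drugs in promastigotes, and will not extend to intracellular amastigotes.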